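# Timing a matrix overlay to obtain germ cell-like cells

When you differentiate stem cells under a matrix overlay, treat the time of adding it as part of the recipe. In primed human pluripotent stem cells, 4% Geltrex added 2 hours after seeding gives primordial germ cell-like cells alongside amnion-like cells by day 3, without added BMP4. Cultures overlaid the day after seeding are mostly epiblast-like cysts or amniotic tissue on day 5, without germ cell-like cells. Waiting a full day may therefore cost you the cells you want.

## Why

Timing is a likely reason for this difference, but not an established one, since the day of scoring and the overlay's overlap with ROCK inhibitor also differ. Running both side by side will settle whether the schedule matters, though it won't separate timing from that overlap.

Germ cell-like cells arise because amnion-like cells induce them in neighbouring stem cells, but amnion-like cells form on both schedules. One possible explanation for the difference is that the matrix must meet cells while they are still single and ROCK-inhibited. Alternatively, time since seeding may itself matter.

## What to do

Compare both schedules using one cell suspension. The early schedule is the first thing to try, so copy it whole before varying its parts.

1. Seed 30,000 cells/cm² on a 1% Geltrex coat in mTeSR with 10 µM of the ROCK inhibitor Y-27632.
2. At 2 hours, change the early wells to medium containing 4% (v/v) Geltrex, keeping the Y-27632.
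3. At 24 hours after seeding, give all wells 4% Geltrex medium without Y-27632. Renew it daily.
4. On days 3 and 5, count cells co-expressing TFAP2C, NANOG and SOX17 as a fraction of all cells, rather than judging by cyst shape. Expect a few percent on day 3 with the early overlay.

A clear excess in early wells on both days confirms the advantage of the early schedule as a whole. If late wells catch up, waiting only delays induction. If both schedules fail, check the line, matrix and staining.

## Where it applies

The early overlay works in several embryonic and induced lines and in different media. Don't assume that it carries over to other matrices or lots, or that a late overlay fails in every line.

A next-day overlay remains right for making epiblast-like cysts or amniotic tissue. Cytokine-driven floating aggregates have no overlay and keep their usual schedule.

If you want germ cell-like cells, start with the 2-hour overlay, run 24-hour wells beside it, and let the marker counts decide.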